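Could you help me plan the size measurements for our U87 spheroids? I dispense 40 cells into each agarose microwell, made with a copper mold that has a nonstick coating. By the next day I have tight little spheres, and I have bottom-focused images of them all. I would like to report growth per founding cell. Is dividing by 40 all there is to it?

Forty is only a maximum until you inspect the walls. Even coated molds can tear agarose on removal, and the resulting crevices can hold cells for days despite the gel being non-adhesive. You could be missing up to half, although that estimate is too uncertain to apply as a correction.

Count about ten dispenses of stirred suspension. At your chosen time zero, image several wells per casting batch from rim to floor. Subtract cells outside the sphere from cells delivered, use that as your denominator, and report both numbers. If essentially none are outside, use the delivered count.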